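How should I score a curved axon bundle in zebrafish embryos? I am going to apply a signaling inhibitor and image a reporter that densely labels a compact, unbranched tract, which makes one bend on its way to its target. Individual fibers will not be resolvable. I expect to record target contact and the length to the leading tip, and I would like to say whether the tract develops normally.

An image like yours is the sum of many overlapping axons, and the farthest-growing ones determine both target contact and tip length. Those scores could stay unchanged even if many neighbors stopped at the bend. This kind of partial stall is known in the Xenopus laevis optic tract, where it roughly halves the width beyond the mid-diencephalic turn. That is a reason to check your fish tract, though the frog measurement needs checking there too.

Start with pilot controls, and see whether you can place the bend, tract edges and a measurement endpoint reproducibly. Divide the greatest width beyond the bend by the perpendicular width at the bend. Your normal value need not be one, but it should be consistent.

Once that holds, measure all well-labeled embryos blind, including those with target contact, and compare with solvent controls. Inspect both widths, since loose bundling distorts the ratio. A thinner outgoing bundle with endings at the bend suggests stalling, and a later time point tests for catch-up. Make this check before describing the tract as normal.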